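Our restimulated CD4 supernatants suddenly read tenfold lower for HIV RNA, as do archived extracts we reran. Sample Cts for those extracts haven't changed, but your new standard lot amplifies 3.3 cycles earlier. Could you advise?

The shift points to the standard, and your samples look fine. A curve running 3.3 cycles earlier makes an unchanged sample Ct read tenfold lower. Most likely the new lot contains ten times more template than the value entered for it, through either a dilution mismatch or an error in our assigned concentration.

1. Compare both lots' certificates with your dilution worksheet and software template, including units and reconstitution volume. If the stock concentration changed, correcting the dilution or entered values should resolve it.

2. If those agree, run fresh dilutions of both lots on one plate with two archived extracts, using unopened vials if possible and one threshold. Slopes should be about minus 3.1 to minus 3.6. If the gap disappears, the earlier dilution series was at fault.

3. If the gap persists, check both lots against an independent HIV RNA reference or by RT digital PCR. This also tests the less likely possibility that the old lot was weak and your earlier results were too high.

Please send us both lot numbers and the run exports so that we can check our assignment and arrange a replacement if it is wrong. Meanwhile, hold the affected results and use the old lot if you have any. Once the correct value is established, you can recalculate from the existing Cts without re-extracting.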